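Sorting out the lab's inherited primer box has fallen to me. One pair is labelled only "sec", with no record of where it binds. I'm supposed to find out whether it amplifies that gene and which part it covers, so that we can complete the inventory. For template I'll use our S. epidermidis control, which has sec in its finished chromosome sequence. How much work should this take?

Most people would run the PCR and sequence the band, and that is my first thought too. Since this is an enterotoxin gene in a coagulase-negative staphylococcus, I should consider whether that is enough.

It isn't enough when the question is whether an isolate carries the gene. In this group, including S. epidermidis, a weak band can have exactly the right sequence although its template is a thousand to millions of times rarer than in a carrier. Even five single-colony passages don't always remove the qPCR signal. For an uncharacterized isolate, I would want its target-to-tufA ratio beside a verified carrier's, or its genome sequence.

Here I already have the genome sequence, and sec is in the chromosome. The unknown is the primer pair. I need to learn what it copies, and the sequence of the product tells me that directly. Nothing in the inventory entry depends on copies per genome.

So the ordinary procedure will do.

1. I'll amplify the control DNA across an annealing gradient, since I have no recorded conditions, and include a no-template reaction.

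2. I'll run a gel and choose a condition that gives one clean band. If the blank contains a similar product, I'll sort out the contamination before continuing.

3. I'll purify the product and submit it for Sanger sequencing with each primer separately, so that each read covers the other's poor start.

4. I'll trim the unreliable bases, assemble the reads and align the result to the control's chromosome.

5. I'll note the gene, the approximate coordinates, the product length and the annealing temperature.

That comes to one PCR run and two sequencing reactions. I'll set it up today and, if the product maps within sec, enter the pair in the inventory on that evidence.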